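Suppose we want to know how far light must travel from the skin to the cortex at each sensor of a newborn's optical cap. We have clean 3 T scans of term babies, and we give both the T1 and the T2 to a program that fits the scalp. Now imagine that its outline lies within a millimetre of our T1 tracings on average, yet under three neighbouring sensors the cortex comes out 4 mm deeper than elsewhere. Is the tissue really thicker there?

You can't say yet. In newborns, adding T2 can worsen a fitted scalp against T1 tracings, mostly through local errors that hardly move the mean. Each of your sensors depends on one spot. Automatic thresholding of T1 can give far smaller worst errors than even T1-only fitting, with similar average accuracy. Pick the cutoff maximising w0 × w1 × (m0 − m1)², using the voxel fractions (w) and mean intensities (m) on either side. This ranking comes from one fitter and protocol, so overlay thresholded and T1-only fitted outlines. Remeasure those three depths before calling them anatomy.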